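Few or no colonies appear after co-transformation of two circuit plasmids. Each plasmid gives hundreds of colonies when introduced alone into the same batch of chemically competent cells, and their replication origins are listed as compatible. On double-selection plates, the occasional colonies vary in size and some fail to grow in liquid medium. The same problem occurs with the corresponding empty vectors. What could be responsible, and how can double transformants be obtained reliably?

The likeliest cause is the low probability of one cell taking up both plasmids. Only a small fraction of chemical transformants receive a second plasmid, so hundreds of colonies with each alone can easily mean almost none together. The same result with empty vectors argues against circuit toxicity.

Sequential transformation is the most reliable fix. Introduce the lower-copy plasmid first, grow a verified colony under selection to an OD600 of about 0.4, and make it competent with ice-cold 100 mM calcium chloride. Transform with 10 to 50 ng of the second plasmid, recover in antibiotic-free SOC for 60 to 90 minutes, and plate on both antibiotics.

Three other problems could contribute:

- Selection may be too harsh for newly established plasmids, giving small, uneven colonies. For low-copy vectors, try 25 µg/mL kanamycin, 12.5 to 17 µg/mL chloramphenicol or 50 µg/mL carbenicillin, and allow 24 to 36 hours.
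- Some colonies may be satellites or survivors on old plates, which would explain their failure in liquid. Use fresh plates, replace ampicillin with carbenicillin, and restreak before inoculating.
- An origin may be misannotated. ColE1, pMB1, pBR322 and pUC are all one incompatibility group, and whole-plasmid sequencing will show what is really there.

To distinguish these, plate the sequential transformation on the incoming plasmid's antibiotic alone and on both, and transform plasmid-free cells prepared in parallel. Plenty of colonies everywhere means co-uptake was limiting. If only the double plate fails, patch colonies from the single plate onto each antibiotic and both. Loss of the resident marker suggests incompatibility or instability, while growth on each drug separately but not together implicates the double plates. If only the plasmid-free cells transform well, suspect interference between the backbones and replace one.

If a single step is essential, electroporate 10 to 50 ng of each salt-free plasmid and plate the entire recovery. Either way, verify both plasmids in two or three clones by digest or PCR and freeze stocks immediately.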